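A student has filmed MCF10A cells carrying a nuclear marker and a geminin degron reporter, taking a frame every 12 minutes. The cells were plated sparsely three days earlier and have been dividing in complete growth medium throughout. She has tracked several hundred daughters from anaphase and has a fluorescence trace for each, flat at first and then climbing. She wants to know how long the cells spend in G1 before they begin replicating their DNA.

The calculation follows from what controls the reporter. During G1, APC/C-Cdh1 marks it for destruction, so the signal is only a baseline with some drift, a + b·t. When APC/C-Cdh1 switches off, the reporter accumulates, roughly linearly at first. Adding a slope c from the onset time t0 gives

F(t) = a + b·t + c·max(0, t − t0).

If replication becomes detectable a time d after onset, then

G1 length = t0 + d − anaphase time.

The value of d depends on the culture's history. In the first cycle after mitogen starvation, MCF10A cells appear to begin detectable EdU incorporation about an hour after onset, so onset calls their entry early and needs an offset. In cycling cells, the two events roughly coincide. These cells have been dividing in complete medium throughout, so d is approximately zero and the usual reading holds:

G1 length ≈ t0 − anaphase time.

She can therefore proceed as follows.

1. Record the anaphase time at which each daughter was born.
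2. Select a stretch of its trace that includes the flat baseline and the start of the sustained rise.
3. Fit the model by least squares to obtain t0, using the same settings for every cell, and inspect a sample of fits by eye.
4. Subtract the anaphase time from t0.
5. Report the median and spread, along with the number of cells whose tracks ended before any rise, since omitting them silently would favor short G1 phases.

Her methods should say that S-phase entry was inferred from reporter onset, which marks APC/C-Cdh1 inactivation. The traces she already has are enough for the job. Adding an hour here would simply make G1 about an hour too long.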